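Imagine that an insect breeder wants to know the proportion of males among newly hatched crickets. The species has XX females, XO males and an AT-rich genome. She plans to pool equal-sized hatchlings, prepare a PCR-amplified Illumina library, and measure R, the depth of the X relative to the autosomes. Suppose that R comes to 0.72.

**Does this establish that 56% are male?**

No, because 2(1 − R) assumes females give 1. Female *Strongyloides ratti* larvae can fall well below that in amplified libraries, although labs' findings conflict and crickets may behave differently.

**What should she check?**

She should measure the ratio, b, in independently sexed female hatchlings under her own protocol.

**What should she report?**

If b is near 1, she should report 56%. Otherwise, assuming both sexes share the bias, she should report 2(1 − R/b) as a tentative estimate, which would be 40% if b were 0.90.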